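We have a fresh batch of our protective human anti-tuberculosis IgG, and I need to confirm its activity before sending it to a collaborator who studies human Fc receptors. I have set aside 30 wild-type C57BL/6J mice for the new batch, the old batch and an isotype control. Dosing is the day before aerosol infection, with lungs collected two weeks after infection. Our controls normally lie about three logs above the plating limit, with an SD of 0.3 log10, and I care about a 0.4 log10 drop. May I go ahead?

Reusing a two-week endpoint is standard practice, and its weakness appears when the recipients carry human Fcγ receptors in place of their own. Such mice can have unexpectedly few lung bacteria at that stage, which may obscure protection. For them, one would normally dose again on day 10 and collect around day 21.

Your recipients are wild-type C57BL/6J, so that concern does not arise, and you can proceed on your schedule. Three logs above the plating limit is ample room for the drop you want to measure.

The group size works out to 16 × (0.3/0.4)² = 9, so ten per arm is reasonable for comparing each batch with the control. Randomize the animals, give all arms the same dose, and expose them in one aerosol run. On day 14, plate serial dilutions of lung homogenate and report each batch's reduction in mean log10 counts with a confidence interval. Check that the isotype group falls in its normal range and that the old batch protects as expected. If the new batch also lowers counts, you have confirmed its activity.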